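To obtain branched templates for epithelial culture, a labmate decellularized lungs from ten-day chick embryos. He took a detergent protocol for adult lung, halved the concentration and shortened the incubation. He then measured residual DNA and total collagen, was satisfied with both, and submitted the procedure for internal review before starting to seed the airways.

Neither assay shows whether the airways stayed open. Embryonic matrix can keep its collagen yet collapse during even mild cell removal. He should try reinforcing fresh lungs before any detergent, using newly prepared 5 mM EDC crosslinker in 0.1 M MES, pH 4.7, for 5 minutes at room temperature, then rinsing. This approach comes from NaOH-treated mouse pancreas, so chick lung and detergent need separate validation. He should image airways and laminin in native, crosslinked and uncrosslinked samples, choosing the mildest treatment that holds shape while letting cells wash out.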